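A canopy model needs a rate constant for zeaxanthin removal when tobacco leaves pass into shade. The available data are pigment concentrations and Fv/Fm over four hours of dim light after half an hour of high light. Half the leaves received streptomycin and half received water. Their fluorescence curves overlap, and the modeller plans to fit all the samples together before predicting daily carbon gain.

Epoxidation converts zeaxanthin (Z) to antheraxanthin (A) and then violaxanthin (V). These have two, one and zero sites left to epoxidise, so the percentage of open sites is

D = 100 × (Z + 0.5A)/(V + A + Z).

Dim light supports epoxidation while allowing little of the reverse reaction. Approximating the decline as first order towards the dark-adapted baseline B gives

D(t) = B + [D(0) − B] exp(−kt).

Pooling therefore requires both treatments to share k. Overlapping Fv/Fm cannot establish this, because it reports photosystem II efficiency. Nor can the epoxidase's nuclear encoding, because streptomycin can slow epoxidation by an apparently indirect route without extra photoinhibition. A pooled fit would then underestimate k and exaggerate how long protection persists in shade.

Fit each treatment separately, check the residuals, and give the canopy model the water value. Similar D(0) with a smaller treated k points to reduced epoxidation. Evidence for this modest effect is limited, so check whether your replicates can resolve about ten points in D before calling the curves equivalent.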